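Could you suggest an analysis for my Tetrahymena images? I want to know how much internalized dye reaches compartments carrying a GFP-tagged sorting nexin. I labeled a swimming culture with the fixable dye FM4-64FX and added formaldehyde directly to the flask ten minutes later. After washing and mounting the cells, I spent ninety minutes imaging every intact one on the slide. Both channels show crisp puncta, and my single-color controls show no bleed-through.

Your images record where the dye was when fixative reached the swimming cells. Living Tetrahymena held under a coverslip, especially in polyethylene oxide, can gradually form apparent multivesicular phagosomes that collect FM4-64, so live work requires choosing cells with few or none. Yours were fixed before mounting and could not respond that way during those ninety minutes.

Go ahead with all the intact cells. Threshold the channels separately, sum the dye intensity where the masks coincide, and divide by the summed intensity in the dye mask.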